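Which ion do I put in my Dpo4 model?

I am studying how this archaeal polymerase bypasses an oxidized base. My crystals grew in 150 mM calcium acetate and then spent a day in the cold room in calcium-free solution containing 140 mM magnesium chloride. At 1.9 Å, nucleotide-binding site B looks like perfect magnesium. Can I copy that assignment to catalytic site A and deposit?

Best answer: Test a calcium/magnesium mixture first. Site B can exchange completely, perhaps because its metal travels with the nucleotide, while site A remains about three-quarters calcium after a day.

Place both ions in A as alternatives, starting at 0.7 calcium and 0.3 magnesium. Refine their occupancies independently of B, with their sum at most one and B-factors near those of the coordinating atoms. That starting ratio rests on limited evidence from another polymerase, and Dpo4 may exchange fully, so repeat from other ratios and look for calcium's anomalous peak.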